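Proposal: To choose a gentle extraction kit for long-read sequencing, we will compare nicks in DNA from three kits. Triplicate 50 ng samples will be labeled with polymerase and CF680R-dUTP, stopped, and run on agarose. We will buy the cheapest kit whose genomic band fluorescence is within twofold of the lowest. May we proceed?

Review: Your decision rests on one band from an unfractionated reaction. When several components share a mobility, the expected one collects the credit for all. Plant engineers meet this when a native leaf compound leaves a chromatography column alongside their product, taxadiene, and inflates its apparent yield.

In your gel, fluorescent impurities in CF680R-dUTP will travel with the DNA even though free nucleotide runs far ahead. Every lane will gain signal, ratios will shrink, and a harsh kit could slip under your cutoff.

Before proceeding, add P30 gel-filtration spin cleanup of every stopped reaction ahead of loading. Carry no-DNA and no-polymerase controls through it, repeating the purification if they still fluoresce appreciably. Apply your cutoff to blank-subtracted signal per microgram of recovered DNA.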